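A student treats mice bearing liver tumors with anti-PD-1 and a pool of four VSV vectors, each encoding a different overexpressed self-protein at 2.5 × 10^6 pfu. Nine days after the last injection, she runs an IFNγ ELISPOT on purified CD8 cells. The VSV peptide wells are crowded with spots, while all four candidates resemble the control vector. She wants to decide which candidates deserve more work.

**1. Which candidates can she rule out?**

She cannot rule out any. The VSV wells show that immunization and the assay worked, but self-antigen responses can build for weeks after the antiviral peak. Giving each vector at a quarter dose can delay detection further, so an immunogenic candidate may look blank on day 9 and be positive on day 30.

**2. What experiment should settle the matter?**

She should assign mice in advance to a harvest about 30 days after the last injection. Alongside them, she needs a group given anti-PD-1 alone and an irrelevant-antigen vector group matched for total dose and antibody. Net spots per million equal (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. She keeps candidates that exceed the same-day vector controls and retests the others individually at 10^7 pfu, again reading late.

**3. Is day 30 the peak?**

That is unknown, because evidence for the delay is narrow and it may not apply to every antigen. If her counts are borderline but climbing, she should sample later still.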